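An estimate drawn from unlike groups can misdescribe the very group of interest. The Canadian FRAX calculator, for example, predicts fracture risk while recording earlier fractures simply as yes or no. People with several old fractures are merged with those who had one, so their risk is understated and needs an upward multiplier.

Similarly, trained mice choosing between two sides can seem to repeat their mistakes, although they tend to switch when attentive. Spells of disengagement, spent choosing one side, supply so many errors that they reverse the pooled estimate. In both cases, the summary reflects the mixture.

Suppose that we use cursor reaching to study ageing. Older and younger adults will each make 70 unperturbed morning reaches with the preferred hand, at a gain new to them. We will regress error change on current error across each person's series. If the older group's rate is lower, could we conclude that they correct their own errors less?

Each series contains two populations of trials, and the more influential can disguise the other. Settled reaches are misdescribed, like the patients with several fractures, while early reaches carry undue weight, like the inattentive spells. Large errors in one direction, made while learning the gain, lower the rate. Older adults could therefore score lower merely by starting further off, and the conclusion would not follow.

No fixed multiplier will help, since starting errors vary. But unlike recurring inattention, acquisition comes first and can be cut off. Estimate correction from each person's steady state. Grow a window backward from the last ten trials, one trial at a time, and choose the one whose robust mean error has the tightest 95% confidence interval. Verify that it is level and near zero, fit the regression robustly within it, with an intercept, and compare the groups on minus the slope.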